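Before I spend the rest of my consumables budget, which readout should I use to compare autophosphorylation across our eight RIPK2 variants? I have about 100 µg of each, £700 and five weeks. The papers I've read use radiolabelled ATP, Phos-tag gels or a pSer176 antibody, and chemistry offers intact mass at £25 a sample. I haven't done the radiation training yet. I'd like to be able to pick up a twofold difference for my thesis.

I'd use intact mass. It needs no radiation training and counts phosphates regardless of site, whereas pSer176 reports just one of several sites.

Spend £100 on a wild-type pilot: untreated, dephosphorylated, and two ATP time points. Recombinant RIPK2 often comes already phosphorylated, which can hide differences. If yours does, treat each variant with lambda phosphatase, then remove it or inhibit it with vanadate.

Start with 2 µM kinase, 1 mM ATP and 10 mM MgCl2 in HEPES at pH 7.5, with 150 mM NaCl and 1 mM DTT, at 25°C. Try 2 and 15 minutes, quenching with 25 mM EDTA. Allow about 3 µg per sample, avoid detergent, and ask chemistry about desalting.

Choose a time when phosphorylation is still rising linearly, and calculate mean phosphates gained per molecule. Eight baselines plus independent duplicates would take the remaining £600, so if you need reagents, check whether chemistry offers a batch rate. Duplicates will only support a twofold difference if they agree closely. Match protein concentrations carefully, since autophosphorylation in trans depends on them.

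If the pilot spectra are poor or the price leaves no room for repeats, switch to Phos-tag with Coomassie staining, starting at 50 µM Phos-tag and 1 µg per lane. Multisite ladders are harder to quantify, but triplicate time courses become affordable.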